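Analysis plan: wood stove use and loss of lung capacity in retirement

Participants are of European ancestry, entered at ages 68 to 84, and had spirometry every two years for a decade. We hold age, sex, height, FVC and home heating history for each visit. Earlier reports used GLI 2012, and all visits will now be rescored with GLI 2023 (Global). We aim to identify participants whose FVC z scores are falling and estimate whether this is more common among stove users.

A z score trend depends on the reference's age curve, and a pooled curve can absorb changes in ancestry mix. GLI 2023 gave each group one weight per sex, leaving Europeans, whose predicted volumes are largest, dominant in old age. This probably explains its flatter decline, although refitting has not confirmed it. Someone tracking GLI 2012 will therefore drift downward and could be counted as a case.

Before defining cases, we will do the following.

1. We will evaluate both predictions, P, at every visit and locate crossovers by sex and height. At average height, GLI 2023 exceeds even the European FVC prediction after about 78 in women and 91 in men, lowering percent predicted.
2. We will compare annual decline as 100 × [P(age) − P(age + 1)] / P(age), expecting GLI 2023 to be roughly a third slower in women and a quarter slower in men.
3. We will also score visits with GLI 2012 Other, which averages the four groups while preserving their trajectory.

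We will estimate the stove association under Global and Other, reporting both if conclusions differ. Sparse data in the very old leave the better reference uncertain.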